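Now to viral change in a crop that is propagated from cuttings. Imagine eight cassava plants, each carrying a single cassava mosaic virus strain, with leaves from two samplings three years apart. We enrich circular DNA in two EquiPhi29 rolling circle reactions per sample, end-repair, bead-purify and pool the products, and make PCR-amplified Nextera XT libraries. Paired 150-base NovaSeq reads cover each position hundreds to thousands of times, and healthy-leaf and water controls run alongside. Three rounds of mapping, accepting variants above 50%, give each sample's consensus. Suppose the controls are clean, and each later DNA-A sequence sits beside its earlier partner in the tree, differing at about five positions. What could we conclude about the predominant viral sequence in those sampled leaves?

Five differences in a DNA-A of roughly 2,800 bases amount to about 0.2%, so the first question is whether processing could create them. Sequencing and library PCR errors run at roughly 0.1–1% per base, whereas changing the consensus requires the same wrong base in over half of hundreds of reads. Random errors fall far short, and iterative mapping readily accommodates so little divergence.

An early copying error or amplification jackpot could dominate if only a few circles seeded the reaction. Infected leaf extracts, however, typically supply roughly millions of viral genomes, EquiPhi29 proofreads, and two reactions are pooled. Uneven amplification mainly changes coverage and could tip only sites already near 50%, which the allele frequencies would reveal. Clean controls and plant-by-plant pairing also argue against contamination or swaps.

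The predominant DNA-A sequence therefore really differs between the earlier and later sampled leaves, by about five positions, while remaining closest to the same plant's earlier virus, as expected for a persisting lineage. This corresponds to roughly 6 × 10⁻⁴ consensus differences per site per year, a plausible figure for a geminivirus. The changes could reflect new mutations or existing variants becoming predominant in those leaves, and do not themselves demonstrate selection or replacement throughout the plant.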